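A mutant of the lipid carrier ATG2A can reach the right membrane, in the right amount, and still grip a second membrane poorly. If it was built to lack lipid transfer, its failure in cells will be ascribed to transfer alone. Functions that rely on common parts are hard to remove singly, and the one named in the design collects the blame.

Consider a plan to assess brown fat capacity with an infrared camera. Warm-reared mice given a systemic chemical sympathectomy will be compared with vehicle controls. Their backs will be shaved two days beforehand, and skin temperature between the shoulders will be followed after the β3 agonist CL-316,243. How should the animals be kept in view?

This treatment is also less selective than the question, inviting us to mistake two losses for one. Denervated fat stands for lost transfer, and impaired circulatory control for the weakened grip. Immobilizing genetically sympathectomized mice with pentobarbital can greatly reduce their calorimetric response even when brown fat is normal, probably by compromising oxygen delivery. A camera may likewise report falsely feeble fat, although that remains a suspicion until awake and anesthetized responses are compared.

Film the mice awake from above a small, warm enclosure. Allow 90 minutes of acclimation, inject saline to reveal handling effects, and let readings settle before giving 1 mg/kg agonist subcutaneously. Because skin temperature depends on blood flow even in conscious animals, test any deficit by respirometry of dissociated brown fat, before and after 1.25 µM agonist.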